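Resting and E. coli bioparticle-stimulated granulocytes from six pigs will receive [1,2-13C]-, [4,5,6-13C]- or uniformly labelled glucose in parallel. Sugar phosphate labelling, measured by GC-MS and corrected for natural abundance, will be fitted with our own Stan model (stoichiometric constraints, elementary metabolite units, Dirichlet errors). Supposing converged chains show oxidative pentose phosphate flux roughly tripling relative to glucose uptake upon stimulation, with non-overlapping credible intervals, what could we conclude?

Converged chains show that the sampler has explored the model as written, so with our own code it is fair to ask whether a mistake could produce the difference. A wrong atom mapping or an overconfident Dirichlet error term could shift the estimates or narrow their intervals. To overturn this result, however, it would have to manufacture a threefold change between conditions fitted with the same code, while still accommodating three different tracers. Modest misstatement of the errors would mainly change the interval widths and leave the estimates far apart.

Oxidative flux also leaves a fairly direct mark in the measurements. The pathway removes C1 as carbon dioxide, so [1,2-13C]glucose yields singly labelled pentose phosphates, whereas glycolysis keeps the two labels together. A large increase should therefore be visible in the corrected labelling, which we will show beside the fits. The direction is physiologically expected too, because phagocytosis activates NADPH oxidase, and this pathway is its main source of NADPH. A software artefact is a poor explanation for a change of this size.

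We will report the ratio with its credible interval and the paired values for the six pigs. Values above one per glucose consumed are possible, since carbon can recycle to glucose 6-phosphate.

We could conclude that bioparticle stimulation roughly triples oxidative pentose phosphate flux per unit of glucose taken up, consistent with granulocytes redirecting glucose to fuel the oxidative burst.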